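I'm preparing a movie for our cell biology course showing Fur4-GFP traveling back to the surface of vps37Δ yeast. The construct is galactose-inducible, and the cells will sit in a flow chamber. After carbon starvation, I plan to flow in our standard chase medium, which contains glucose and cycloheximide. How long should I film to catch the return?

Film for an hour, but leave out the cycloheximide, which keeps internalized Fur4 from detectably returning in this strain. Glucose repression will limit new protein for you. Induce for about 90 minutes, repress with glucose for 20, and starve for about 60, until the cell outlines fade. Then flow in drug-free glucose medium and watch them brighten again. Run a second chamber with glucose plus 0.1 mg/ml cycloheximide, where the signal should stay inside. That contrast also shows students why the drug is useful for measuring internalization without return traffic.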